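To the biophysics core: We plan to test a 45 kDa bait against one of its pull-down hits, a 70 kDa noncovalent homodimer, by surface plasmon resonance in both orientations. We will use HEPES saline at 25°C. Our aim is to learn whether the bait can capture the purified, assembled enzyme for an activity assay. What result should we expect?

Reply: People usually fear that the signal will be too small, but both proteins are heavy enough to detect easily.

More interesting is that you found the partner in a mixture and will test it fully assembled. Binding needs an exposed site, and neighbouring molecules can cover one. HIV capsids in the nucleus, for instance, stain weakly because a host protein coats them. Likewise, a bait that catches free subunits in lysate can miss the purified dimer in both orientations, apparently because its site lies between the subunits.

That could happen here, so the pull-down doesn't guarantee a response. However, it would mislead you only if you were asking whether the proteins interact in any form. You need to capture assembled enzyme, and a bait that binds only monomers fails that requirement.

Run the intact proteins as planned, from about 0.05 to 25 µM, with your usual reference surface. If both orientations are flat, choose another capture reagent.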